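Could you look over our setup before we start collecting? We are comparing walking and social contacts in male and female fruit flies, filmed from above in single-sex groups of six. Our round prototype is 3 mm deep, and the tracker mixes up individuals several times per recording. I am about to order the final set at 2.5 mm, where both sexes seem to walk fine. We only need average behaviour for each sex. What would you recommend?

You only need averages from single-sex groups, which means the mix-ups probably cost you very little. Whichever label a fly carries, its movements feed the same group mean. Losing headroom is the greater risk. By 2 mm, flies still walk but follow less straight paths and meet fewer partners, and the locomotor distortion is getting on for half as large again in females. That can pass for a sex difference. Your 2.5 mm is untested, and watching flies walk won't validate it.

First, order the arenas at 3 mm internal height for both sexes.

Second, keep six flies of one sex, genotype and treatment in each, under even visible light. Average every metric across them and count the video as one replicate.

Third, repair identities in a few recordings and compare the averages before and after, including your contact measures.

Fourth, plot occupancy against distance from the wall, divide the arena where the wall peak ends, and report both zones. Overall values can miss changes in central activity and spacing.

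This advice rests on one strain and two heights. If you must go shallower, first run replicated groups of each sex at both depths.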